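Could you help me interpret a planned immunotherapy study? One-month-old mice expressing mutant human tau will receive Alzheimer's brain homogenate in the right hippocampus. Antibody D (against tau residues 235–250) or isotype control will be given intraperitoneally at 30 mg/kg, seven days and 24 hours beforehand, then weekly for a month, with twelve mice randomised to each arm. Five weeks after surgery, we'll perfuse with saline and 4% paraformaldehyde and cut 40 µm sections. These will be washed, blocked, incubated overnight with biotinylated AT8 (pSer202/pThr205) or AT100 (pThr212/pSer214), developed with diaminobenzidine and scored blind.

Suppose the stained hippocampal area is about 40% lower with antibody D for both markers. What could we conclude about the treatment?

Let's first ask whether antibody D could lower staining by covering tau. Its epitope begins about 20 residues from AT100's and 30 from AT8's, close enough for a bound IgG to conceivably interfere. At 30 mg/kg, we get roughly 2 to 4 µM in plasma, and about 0.1% reaching brain gives us a few nanomolar, mostly outside cells. Neuronal tau is micromolar, and more concentrated still in inclusions. We are therefore short of masking 40% by around a hundredfold or more. Perfusion also removes circulating antibody before sectioning exposes the inclusions, and biotinylated primaries avoid an anti-mouse secondary that might detect the treatment.

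Is there then enough antibody to work? Its likely target is the much smaller extracellular pool of seeds. The inoculum may briefly exceed the local antibody supply, but the needle also lets plasma antibody in. With a half-life of roughly a week, two advance doses and weekly top-ups maintain exposure through seed uptake, so partial protection is plausible.

Could we merely be measuring faster removal of the injected tau? A few microlitres of homogenate carry roughly nanograms of pathological tau, largely cleared over days to a couple of weeks. By five weeks, neuronal staining should overwhelmingly represent the mouse's own transgenic tau.

We can conclude that antibody D reduced hippocampal phospho-tau pathology in this seeded model by about 40% in stained area, with AT100 supporting an effect on aggregated tau. Because dosing preceded inoculation, this shows prevention, consistent with intercepting seeds. Clearance of established pathology and cognitive benefit remain untested.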